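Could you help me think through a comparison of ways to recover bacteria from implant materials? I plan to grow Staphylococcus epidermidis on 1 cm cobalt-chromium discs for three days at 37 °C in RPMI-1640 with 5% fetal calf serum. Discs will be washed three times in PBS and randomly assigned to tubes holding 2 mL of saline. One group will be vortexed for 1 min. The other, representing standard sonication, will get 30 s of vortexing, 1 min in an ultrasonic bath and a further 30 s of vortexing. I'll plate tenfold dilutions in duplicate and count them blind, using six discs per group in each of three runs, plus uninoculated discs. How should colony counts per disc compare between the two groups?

Your plates count viable particles released into the saline, so a clump of a hundred cells gives one colony, just as a single cell does. Counts can therefore rise through either detachment or dispersal. Both groups get a full minute of vortexing, so if ultrasound did nothing, their counts should match. Loose cells surviving the washes would contribute equally to both.

I did wonder whether one minute in the bath is too brief for a three-day biofilm. To erase the difference, it would have to remove or disperse almost nothing beyond what vortexing achieves. That is unlikely in a working bath, because cavitation acts at the surface within seconds, and the final vortex helps break up loosened material. Some biofilm may remain, but that would limit the size of the gain without reversing it.

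Ultrasound could also hide a gain by killing the released cells. It would have to kill a large share of them, however, and thick-walled staphylococci tolerate a minute of bath sonication through a tube wall well, with little heating.

I would expect the sonicated discs to give higher counts than the vortexed discs, as a rough estimate by several-fold, depending on your strain and bath. Uninoculated discs should give no colonies. The comparison is sound as planned, and you can report the difference as improved recovery of colony-forming units, reflecting both detachment and the breaking up of clumps.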